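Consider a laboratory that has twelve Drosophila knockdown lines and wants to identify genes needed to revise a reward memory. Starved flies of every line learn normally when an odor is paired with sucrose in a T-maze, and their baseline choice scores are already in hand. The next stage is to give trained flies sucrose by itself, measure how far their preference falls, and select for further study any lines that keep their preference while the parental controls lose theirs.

The screen can identify a resistant line only if the treatment works in controls. Give the extra sucrose in housing-type agar vials with no added odor. Reusing the maze's sugar tubes is convenient, but sucrose there leaves learned approach intact, so every genotype could look resistant.

1. House flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Line matching vials with dried sucrose paper or plain paper. Arabinose and ordinary food are not substitutes. Keep odorants away, because a novel odor accompanying the sugar protects the memory.
3. Three hours after training, give separate groups of each genotype five minutes in one kind of vial or the other. Handle them in parallel and alternate their order between runs.
4. Return them to sugar-free agar, and test at six hours after training.
5. Subtract the number choosing the unrewarded odor from the number choosing the rewarded odor, and divide by the total. Average two reciprocally trained sets per replicate, and collect at least ten replicates per condition.
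6. Check satiety with groups given five minutes of ordinary food instead, or sucrose three hours before training. Neither should score lower.
7. Confirm that plain-paper groups remember and that sucrose lowers parental scores. If it does not, inspect the containers and look for stray odors. Then compare each line's drop with the parental drop, using a genotype-by-treatment interaction.

Why the vial matters is unknown. It works even for flies trained in vials, so a change from the training context is not the explanation. The evidence comes from one laboratory and covers sucrose memory for about a day, which makes a parental pilot worthwhile. Describe hits as failing to reduce memory expression, since a neural trace can outlast the behavior.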